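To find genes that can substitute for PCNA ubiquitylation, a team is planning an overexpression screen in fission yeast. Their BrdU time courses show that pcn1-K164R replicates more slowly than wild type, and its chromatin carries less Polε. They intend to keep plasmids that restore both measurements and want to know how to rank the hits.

**What would this screen probably recover?**

It would find helpers of partly defective PCNA. Cells without the ubiquitin ligase Rad18 replicate almost normally overall, and Polε stays bound without Rad18 or the SUMO ligase Pli1.

**How should hits be ranked instead?**

Use rad18Δ, and rank by correction of its delayed late regions, lowered PCNA on chromatin and excess single-stranded gaps.

**What comes before screening?**

Because groups report conflicting outcomes, compare these strains in-house. Keep only readouts that rad18Δ and K164R share and that combining the mutations does not worsen.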